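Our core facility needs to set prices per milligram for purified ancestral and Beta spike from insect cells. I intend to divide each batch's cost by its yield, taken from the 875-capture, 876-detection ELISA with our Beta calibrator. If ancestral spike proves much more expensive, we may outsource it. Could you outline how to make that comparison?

An ELISA concentration assumes that sample and calibrator give equal signal per milligram, and yours don't. Each antibody binds both variants well, but together they underread ancestral spike roughly fourfold against Beta, which would quadruple its apparent cost.

Make an intact, purified calibrator for each variant by your normal process, and determine its concentration by A280. Confirm recovery using another known preparation, then measure every batch against the corresponding calibrator. Divide costs by those yields, and outsource only if the supplier beats the recalculated price.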